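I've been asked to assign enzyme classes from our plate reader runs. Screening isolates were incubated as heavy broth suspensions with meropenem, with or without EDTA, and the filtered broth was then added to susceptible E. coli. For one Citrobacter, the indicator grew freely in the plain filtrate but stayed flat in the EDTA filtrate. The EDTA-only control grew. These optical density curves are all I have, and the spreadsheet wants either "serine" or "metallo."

I can't choose yet. With so many cells, a weak chromosomal serine enzyme could clear the meropenem, and EDTA plus drug might simply disable the Citrobacter. That explanation is tentative, but my control doesn't exclude it.

I'll request carbapenem MICs and carbapenemase PCR, then compare inactivation of imipenem and imipenem-relebactam disks beside known serine and metalloenzyme producers. Protection by relebactam would favor "serine."

I also mustn't dismiss "metallo" on low MICs, negative PCR and ceftazidime-avibactam susceptibility, since real producers can show all three. Precautions stay until inhibitor results or sequencing decide.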